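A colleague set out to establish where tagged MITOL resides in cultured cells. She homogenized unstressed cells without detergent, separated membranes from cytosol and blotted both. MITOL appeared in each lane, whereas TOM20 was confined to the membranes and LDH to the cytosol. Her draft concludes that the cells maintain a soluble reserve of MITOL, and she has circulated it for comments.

The blot does not establish a reserve. Overexpressed, tagged MITOL can leave its membrane after cells are broken while TOM20 remains in place, so clean markers cannot settle the matter. The loss can be considerable, and there is no fixed ratio with which to correct it.

I recommend repeating the preparation rapidly on ice with two lysis buffers, one containing 10 µM NMS-873 and the other vehicle. This compound inhibits p97, which extracts MITOL in cells and may continue afterward. The cultures themselves should receive none.

She should spin the postnuclear supernatant at 3,000 × g and then 100,000 × g, and load equal cell equivalents of input, both pellets and the last supernatant. The released share is the soluble signal over the total of the three fractions, which should match the input.

A smaller share with inhibitor would point to detachment in the homogenate. An unchanged share would call for a titration and a standing-time series, as neither the mechanism nor the inhibitor's independent effect is proven. Any claimed reserve also needs imaging of intact cells, preferably with an endogenous tag.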